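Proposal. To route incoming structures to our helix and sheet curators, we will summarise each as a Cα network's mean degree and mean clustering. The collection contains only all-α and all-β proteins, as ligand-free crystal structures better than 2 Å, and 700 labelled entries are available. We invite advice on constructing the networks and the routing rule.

Review. The unspecified definition of a contact will decide whether this works. Summary statistics see only what a threshold passes to them, and a loose one can give unlike objects nearly the same scores.

An implementer will naturally adopt the conventional 7–8.5 Å. There the classes overlap heavily, probably because triangles abound in both. Many entries would reach the wrong curator, and the descriptors would take the blame.

Those descriptors work near 5.5 Å, yet break down just half an ångström lower, so the proposal should commit to finding the window. Keep sequence neighbours and test cutoffs from 5.0 to 8.5 Å, most densely between 5 and 6 Å. Fit a logistic routing rule at each, select one on training entries, and report its accuracy per class on reserved families, together with the range of cutoffs that succeed.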